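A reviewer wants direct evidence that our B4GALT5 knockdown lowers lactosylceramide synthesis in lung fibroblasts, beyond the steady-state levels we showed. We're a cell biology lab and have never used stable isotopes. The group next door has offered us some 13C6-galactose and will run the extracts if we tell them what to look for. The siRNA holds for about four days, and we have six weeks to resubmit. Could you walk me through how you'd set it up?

Take the galactose, give control and knockdown cells a short pulse, and compare how quickly labeled lactosylceramide (LacCer) appears. The tracer isn't radioactive, and each labeled sugar simply adds 6 Da.

Start with a pilot in untransfected cells, trying 2.5 mM tracer for 2, 6, 12 and 24 hours in regular growth medium with 25 mM glucose, without starving them first. It's tempting to cut glucose so it won't dilute the tracer, but fibroblasts can then label much less, probably because they need it for energy and lipid building blocks. If yours normally grow in 5 mM, compare both in the pilot. Choose two times when labeling is measurable and still rising roughly linearly, since that mostly reflects synthesis.

For the main experiment:

- Transfect in 6 cm dishes with nontargeting siRNA and ideally two B4GALT5 siRNAs. Include dishes for confirming knockdown and a no-tracer background control.
- Switch to the pilot medium without tracer at 48 hours, and add tracer in fresh medium at about 72 hours.
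- Wash twice with cold PBS, scrape, save an aliquot for protein, and freeze the pellets at −80 °C.
- Ask your neighbors to extract with chloroform and methanol, adding C17 LacCer first as the internal standard.

For the mass spectrometry, ask for positive mode with the m/z 264.3 fragment:

- LacCer d18:1/16:0 appears at 862.6 unlabeled, 868.6 with one labeled sugar and 874.7 with two. Count both labeled forms and expect the heavier to dominate, because cells convert tracer to UDP-glucose.
- Its precursor, glucosylceramide, is measured as hexosylceramide at 700.6 and 706.6.
- The 24:0 and 24:1 species should be followed with the same shifts.

Report labeled LacCer per mg protein over time from three independent transfections. Percent labeling alone can hide the effect, because the knockdown's pool is smaller. Less labeled LacCer with preserved or increased hexosylceramide labeling places the block at your enzyme and argues against poorer tracer uptake. Expect a partial drop, since knockdown is incomplete and B4GALT6 makes LacCer too.

Allow two weeks for the pilot, three for replicates and one for writing. If labeling is weak, use 10 cm dishes and a longer pulse. I'd also order NBD C6-glucosylceramide and UDP-galactose now, so you can fall back on a lysate synthase assay read by TLC.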